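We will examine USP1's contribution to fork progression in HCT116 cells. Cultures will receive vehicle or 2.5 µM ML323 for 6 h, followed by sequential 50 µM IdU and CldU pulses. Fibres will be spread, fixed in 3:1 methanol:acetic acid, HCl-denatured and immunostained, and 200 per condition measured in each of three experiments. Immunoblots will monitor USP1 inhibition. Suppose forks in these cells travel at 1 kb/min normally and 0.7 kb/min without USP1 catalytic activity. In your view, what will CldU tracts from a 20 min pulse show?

Your assumed speeds give 20 kb of synthesis in 20 minutes normally and 14 kb without USP1 activity, so the main question is how closely ML323 reproduces the inactive state during labelling.

Your 2.5 µM dose is lower than is often used in cells, but it is roughly thirty times the biochemical IC50, and six hours allows ample time for ubiquitinated substrates to accumulate. Substantial inhibition is a reasonable expectation, and increased ubiquitinated PCNA and FANCD2 on your blots would support it. Residual activity would narrow the difference. As a rough illustration, achieving 80% of the full effect would give about 15 kb, still clearly shorter than the control. ML323 is reversible, so keep it in both labelling media as usual.

I also considered IdU carryover, since the two analogues are equimolar. With normal washes between pulses, the remaining intracellular IdU should only blur the colour junction briefly, and similarly in both groups. It would take a treatment-specific error of about six minutes to match the effect you expect, which is implausible. Measuring CldU tracts that adjoin an IdU tract will select forks already running when the second pulse began.

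I expect CldU tracts to be about 30% shorter with ML323, centred near 14 kb against 20 kb for vehicle. Using the conventional spreading factor of 2.59 kb/µm, that is roughly 5.4 µm against 7.7 µm. The distributions will overlap, but the shift should be readily measurable.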